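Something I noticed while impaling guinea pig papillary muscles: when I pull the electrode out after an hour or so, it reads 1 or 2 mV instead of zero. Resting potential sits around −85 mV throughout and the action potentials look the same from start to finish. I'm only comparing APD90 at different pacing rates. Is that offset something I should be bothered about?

No, a drift of 1 or 2 mV over an hour is normal for a sharp microelectrode, and it won't affect your comparison. It usually comes from small changes in the tip potential or at the Ag/AgCl junctions.

APD90 is measured relative to each action potential's own resting level and peak, so a steady offset moves both equally and leaves the duration unchanged. The drift during any one beat is negligible. With a resting potential around −85 mV and a stable waveform, you have good impalements, and I'd keep all of those recordings.

Carry on zeroing in the bath before you impale, and note the reading on withdrawal in case you later want to report absolute potentials. Just make sure your analysis takes the baseline from immediately before each stimulus. I'd only investigate if the offset began exceeding about 5 mV or jumping around, in which case rechloride the wires and check the reference.

For the rate comparison, it matters more that APD reaches steady state, usually after two or three minutes at each rate. Repeating your starting rate at the end will show whether the muscle itself has changed.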